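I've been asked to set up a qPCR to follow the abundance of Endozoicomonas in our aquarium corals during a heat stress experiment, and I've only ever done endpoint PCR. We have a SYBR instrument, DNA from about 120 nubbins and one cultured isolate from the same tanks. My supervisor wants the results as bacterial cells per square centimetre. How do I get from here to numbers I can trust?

Use your isolate to calibrate an absolute assay.

1. Confirm its identity by 16S sequencing, and check published Endozoicomonas primers against it and your corals' strains. One strain can carry divergent 16S copies, so choose primers that also match every copy in related complete genomes.
2. Run triplicate tenfold standards, from ten million to ten copies of quantified 16S amplicon, with no-template controls on every plate. Aim for 90 to 110% efficiency and one melt peak.
3. Test tenfold sample dilutions, where a shift well below 3.3 cycles indicates inhibition.
4. Extract counted isolate cells spiked into low-Endozoicomonas coral homogenate, subtracting background. Copies recovered per cell corrects for both extraction losses and multiple 16S operons.
5. Scale up for dilution, elution volume and the fraction of tissue extracted, then divide by skeleton area from wax dipping.

Report estimated cell equivalents per square centimetre. Keep the skeletons, since without areas you'll need to normalise to a host gene.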